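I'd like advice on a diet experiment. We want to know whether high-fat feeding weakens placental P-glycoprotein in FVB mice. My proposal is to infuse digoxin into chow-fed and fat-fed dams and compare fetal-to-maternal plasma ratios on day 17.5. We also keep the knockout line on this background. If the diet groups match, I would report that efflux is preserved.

Matching digoxin ratios would not show that. Near term in FVB mice, even removing P-glycoprotein entirely leaves digoxin's fetal ratio nearly flat, although the dam's brain ratio increases some fortyfold. Use paclitaxel, whose day 17.5 fetal ratio goes up seven- to eightfold in those knockouts.

Pump water-diluted Taxol (3.51 mM paclitaxel) subcutaneously at 1.0 µL/h for 48 hours, then measure both plasmas with a quantification limit of 0.2 ng/mL. Add pregnancies from two knockout parents as a positive control, and sample every group at the same gestational age.

"Can I count on that if the diet only weakens the pump a bit? And what if nothing moves?"

No, the proven response is to total loss, and sensitivity to smaller changes remains an open question. If your knockout controls fail to separate, check genotypes, delivery and the assay before interpreting anything. If they separate but the diets don't, report that you detected no diet effect, without claiming that efflux is fully preserved. Go ahead with paclitaxel and the knockout arm.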